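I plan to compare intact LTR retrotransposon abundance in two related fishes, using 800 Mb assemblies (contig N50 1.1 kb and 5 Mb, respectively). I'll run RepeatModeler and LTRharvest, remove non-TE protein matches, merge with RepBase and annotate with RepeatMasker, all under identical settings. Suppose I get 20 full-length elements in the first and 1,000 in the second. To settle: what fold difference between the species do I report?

The first assembly's contig N50 is 1.1 kb, whereas an intact LTR retrotransposon is typically about 5–10 kb. Half of that assembly lies in contigs of 1.1 kb or less, and probably only a small fraction is in pieces long enough to hold a whole element. Repeats are also where contigs tend to break, and young, intact copies are the hardest to assemble. At an N50 of 5 Mb, most such elements should be recoverable.

LTRharvest needs both terminal repeats on the same sequence, so identical settings do not give equal sensitivity. The bias falls almost entirely on the first fish and could account for the whole 50-fold gap. That species could even have more intact elements.

Report no fold difference between the species. Give 20 and 1,000 only as counts recovered from assemblies that are not comparable. Comparing intact copies requires a long-read assembly of the first fish. Meanwhile, equal-coverage raw reads analysed with dnaPipeTE or RepeatExplorer can compare total LTR content, although they cannot establish how many copies are intact.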